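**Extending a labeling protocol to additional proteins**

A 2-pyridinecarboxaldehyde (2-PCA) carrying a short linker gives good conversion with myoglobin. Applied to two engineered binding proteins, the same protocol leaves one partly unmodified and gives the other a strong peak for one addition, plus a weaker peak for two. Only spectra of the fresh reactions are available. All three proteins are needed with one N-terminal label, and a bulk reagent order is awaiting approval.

**Likely cause:** Conversion, site and durability are properties of each protein–reagent combination. A 2-PCA can attach persistently outside the terminus even when no lysine is present. Isolating the singly modified species may therefore still give wrongly labeled protein.

**Remedy:** Hold the order and run a small reagent panel against all three proteins.

1. Confirm that each terminus is unblocked. Exclude 2-PCAs and triazolecarbaldehydes wherever residue two is proline.
2. Include more than one 2-PCA, since close analogues can differ severalfold in stability. Add alternatives such as a triazolecarbaldehyde, an oxazoline, 2-ethynylbenzaldehyde or benzaldehyde with cyanoborohydride. Expect some lysine modification from the final three.
3. Use 50 µM protein in phosphate at pH 7.5, with 100 equivalents of reagent, at 37 °C for 23 hours. Reduce ethynylbenzaldehyde to 10–25 equivalents, trading conversion for less overlabeling.
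4. Acquire intact spectra, dialyze for 24 hours at 4 °C, and acquire them again. Flag 2-PCA species 18 Da heavier than the dehydrated product, which can accompany off-target attachment.
5. Compute yield as singly modified intensity over the sum of unmodified and all modified intensities. List multiple labeling separately.
6. Wherever extra labels withstand dialysis, replace the reagent or establish the single label's position by digestion and tandem mass spectrometry.
7. Monitor for up to a week at storage and use temperatures. Keep dialyzing, because residual reagent disguises detachment. Calculate loss as 1 − (labeled fraction now / labeled fraction initially). Cold storage does not guarantee retention, and shifting pH within 6–8 does little.
8. For use in protein-rich media, add a challenge with 1,000 equivalents of a dipeptide.
9. Select by the single terminal label left when it is needed. Buy a common reagent only if all three proteins pass, and verify with the final payload.

**Caution:** Evidence for persistent non-lysine adducts is narrow, and their sites and frequency are unknown. Steps 4–6 test whether your proteins are affected.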